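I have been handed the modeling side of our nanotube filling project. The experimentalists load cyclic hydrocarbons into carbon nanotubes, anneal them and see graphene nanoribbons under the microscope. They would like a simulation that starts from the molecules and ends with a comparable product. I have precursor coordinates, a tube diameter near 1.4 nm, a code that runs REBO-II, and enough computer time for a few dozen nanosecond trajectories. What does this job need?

My first obstacle is hydrogen, which will stay attached on this timescale and keep the rings from joining. Going above 3000 K would destabilize the host. I could make C–H bonds very weak, but then what would terminate the ribbon? Bare edges tend to close up into cages or inner tubes. So the real task is to release some hydrogen while retaining enough for the edges, which means reducing the bond from 4.53 eV to only about 3.7–4.0 eV.

I will edit one number, the exponent β in the attractive C–H term, taking it from 1.4344 to 1.54 Å⁻¹ for about 3.8 eV. If I try another edit, I must first find the well depth of V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr). Taking 20% off B sounds mild, yet it leaves only about 3.2 eV.

Next I will build a flexible, periodic (18,0) tube holding about 33 guest carbons per nanometer, with Lennard-Jones interactions between wall and guest carbons (ε = 0.00284 eV, σ = 3.4 Å). Released hydrogen stays in the box so it can rebind. Each NVT run gets a 0.1 fs step, 0.01 ps damping, a 100 K/ps ramp, 1 ns at 3000 K and a final minimization.

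Most of my budget should go to covering β = 1.50–1.57 at intervals of 0.01, since the useful range may be just one or two intervals wide. Hexagon counts alone could fool me, because cages have hexagons too. I also want guest atoms averaging around 0.7 Å from their best-fit plane and about three bound hydrogens per ten carbons. I will move β up for hydrogen-rich fragments and down for bare shells. If nothing fuses, getting fused rings in a hydrogen-free rerun would implicate the C–H chemistry.

I don't know how much packing matters, so I will vary it. My report must say that this catalyst-free model was fitted to a known product and cannot establish rates, mechanisms or product preference.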